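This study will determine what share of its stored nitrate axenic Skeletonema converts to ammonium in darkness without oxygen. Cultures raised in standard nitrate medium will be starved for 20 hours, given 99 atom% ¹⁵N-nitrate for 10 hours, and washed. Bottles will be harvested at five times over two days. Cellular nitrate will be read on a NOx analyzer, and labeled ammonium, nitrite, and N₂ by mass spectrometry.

Simply dividing labeled ammonium by nitrate consumed could halve the true yield and suggest a sink that is not there. The analyzer counts both isotopes, including any ordinary nitrate that outlasts starvation, while the ammonium made from that nitrate carries no excess label.

We will therefore base all yields on the store's measured labeled fraction, f. Three washed samples per batch, collected as incubation begins, will undergo freeze-thaw extraction. After allowing for adhering medium, we will calculate f as ¹⁵N-nitrate divided by total nitrate in the same extract.

The primary outcome will be the gain in excess ¹⁵N-ammonium / (f × total stored nitrate lost), with the error in f propagated. Nitrite and N₂ will be treated likewise, counting two labeled atoms per ³⁰N₂. Only a deficit in the corrected sum will prompt tests for leakage or assimilation.

We will remeasure f midway to verify its stability and investigate any recovery significantly above 100%. Batches lacking both f and frozen starting material will be reported as lower bounds, alongside yields for plausible values of f.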